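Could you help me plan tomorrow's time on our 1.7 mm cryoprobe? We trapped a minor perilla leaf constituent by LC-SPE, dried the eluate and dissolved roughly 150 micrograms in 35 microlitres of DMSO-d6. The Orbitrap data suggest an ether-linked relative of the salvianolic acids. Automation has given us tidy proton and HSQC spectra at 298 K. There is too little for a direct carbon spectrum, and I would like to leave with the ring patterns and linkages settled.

Add D2O to that tube and recount the C–H protons before assigning any ring, unless your assignments already satisfy the formula. Acids of this family can have aromatic and oxymethine resonances so broad that they merge with the baseline among otherwise sharp peaks. A cryoprobe does not narrow them, and HSQC can miss the same sites. Your present count is therefore a floor, and a trisubstituted ring could pass for a tetrasubstituted one.

Tonight, get the formula from the Orbitrap data and integrate against a sharp one-proton peak. Subtract the observed C–H and exchangeable protons from the formula's hydrogens, and resist calling the remainder OH. Mark unmatched couplings, such as an 8 and 2 Hz doublet of doublets with no meta partner. If you see only about half of both the protons and the carbons, examine symmetry instead.

Tomorrow, work in this order.

1. Add the D2O and mix. A few microlitres is the starting amount for an ordinary tube, so begin with a fraction of a microlitre in yours. Experience is limited to a few compounds, so let the spectrum guide further additions.
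2. Reacquire and overlay. Expect OH and COOH peaks to fade, and search for anything that has grown in. Include broad new C–H singlets in your total.
3. If carbons or correlations remain missing, collect HSQC and HMBC at around 328 K, provided your probe permits it. The cross-peaks will supply the carbon shifts.
4. If lines stay broad, recover the sample and try acetone-d6 or methanol-d4. Keep whichever conditions reveal most.
5. Now assign the rings and join them through HMBC. Where the ether gives no correlation, run NOESY, paying particular attention to recovered protons, which may flank the linkage.

Before you leave, confirm that no coupling lacks a partner and that the assignments cover the entire formula.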